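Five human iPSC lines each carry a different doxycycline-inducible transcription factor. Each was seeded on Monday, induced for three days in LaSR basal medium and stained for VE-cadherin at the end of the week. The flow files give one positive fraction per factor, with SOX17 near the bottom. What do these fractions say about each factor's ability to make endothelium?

Cells respond to a factor within their culture conditions, so each fraction is p(factor, medium, handling). Fixing the last two preserves the ranking only if factors respond alike, which cannot be assumed. Sparse replating alone can lift SOX17 from a few percent to nearly half, while plain DMEM/F12 can roughly triple unpassaged ETV2 conversion over LaSR basal.

Each factor therefore needs six measurements: LaSR basal, mTeSR and plain DMEM/F12, each undisturbed or replated on day 2 at about 18,000 cells/cm². Hold induction length and growth factors constant, then compare each factor's best reproducible result.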